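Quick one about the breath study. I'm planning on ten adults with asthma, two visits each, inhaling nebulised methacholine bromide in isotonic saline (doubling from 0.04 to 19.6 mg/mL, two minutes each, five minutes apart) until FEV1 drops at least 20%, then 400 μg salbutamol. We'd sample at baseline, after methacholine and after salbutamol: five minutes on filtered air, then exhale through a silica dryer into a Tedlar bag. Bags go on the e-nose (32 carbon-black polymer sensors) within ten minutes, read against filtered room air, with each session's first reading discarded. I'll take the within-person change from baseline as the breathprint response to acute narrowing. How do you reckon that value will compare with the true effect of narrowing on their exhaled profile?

Carbon-black polymer sensors swell in response to almost any absorbed vapour, including water left after drying, so they register a change without identifying its cause. Between your baseline and second sample, participants develop narrowing, but they also inhale up to twenty minutes of saline aerosol and perform repeated forced expirations. Wetting the airway lining, washing out volatiles and breathing through the nebuliser can all shift the profile even if FEV1 stays constant. The dryer reduces the humidity contribution but cannot undo the rest.

Your value will therefore combine narrowing with the effects of the procedure. I would expect it to overstate the response to narrowing, possibly accounting for most of the apparent signal, although opposing shifts could mask some of it. Salbutamol won't settle this, because it adds another inhaled exposure.

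Make one of the two visits a sham, in randomised order, with saline alone and closely matched nebulisations, spirometry, timing and salbutamol. The methacholine change minus the sham change is a much better estimate of what narrowing does.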